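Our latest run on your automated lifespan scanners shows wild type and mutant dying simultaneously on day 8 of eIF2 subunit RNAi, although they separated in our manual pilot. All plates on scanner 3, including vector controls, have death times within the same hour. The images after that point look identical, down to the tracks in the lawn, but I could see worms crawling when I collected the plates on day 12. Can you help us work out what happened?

Most likely scanner 3 stopped delivering fresh images on day 8, and the same frame was saved or analysed repeatedly. Living worms would have changed the tracks, and the software scores death when movement stops, so a frozen image makes everything die at once.

Preserve the raw files and logs before restarting anything, then subtract two raw images taken a day apart after the event. Real scans always differ slightly through noise, so zero difference means duplicates. In that case, check the logs for a USB disconnection, restart or full disk. If the raw images show worms moving, correct the file indexing and rerun the analysis, which may recover everything. If only noise differs, check that the scanner identity and scan regions match the plates you collected.

Without later images, censor animals still alive at the last valid scan and discard the subsequent death calls. Other scanners' data are usable if they pass the same check and include both strains with controls. Otherwise you will need to repeat, but these false deaths do not contradict your pilot.

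Before reloading, power cycle scanner 3 and confirm that an object moved between scheduled scans also moves in the saved images. Spread every condition across scanners, check images daily and score a few plates by hand. If it freezes again, swap the cable, then the scanner.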